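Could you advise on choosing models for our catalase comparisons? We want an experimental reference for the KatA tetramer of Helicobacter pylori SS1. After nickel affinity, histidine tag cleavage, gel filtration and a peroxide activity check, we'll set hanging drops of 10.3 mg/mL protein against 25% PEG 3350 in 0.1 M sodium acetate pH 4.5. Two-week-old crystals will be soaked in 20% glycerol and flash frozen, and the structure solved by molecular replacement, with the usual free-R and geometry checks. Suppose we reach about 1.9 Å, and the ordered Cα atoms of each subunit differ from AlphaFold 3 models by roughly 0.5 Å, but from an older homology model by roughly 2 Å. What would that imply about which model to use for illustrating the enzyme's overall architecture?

A crystal structure shows a protein held in a lattice by relatively weak surface contacts, with much of its surface still bathed in solvent. Catalase itself is held together far more firmly, with four subunits interlocked through threaded N-terminal arms and extensive buried interfaces. At 1.9 Å, with sound refinement statistics, the data will define its backbone well.

Could packing or the pH 4.5 buffer have distorted that fold? They might move surface loops, termini and side chains, but rearranging such a stable core is unlikely. A distortion would also have to land, by coincidence, within 0.5 Å of the AlphaFold 3 prediction in every subunit. Your structure is a sound benchmark for overall architecture.

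The comparison therefore favours AlphaFold 3. A 0.5 Å difference is comparable to that between separate crystal structures of one protein, whereas 2 Å suggests the homology model has the general fold but a less accurate backbone. Illustrate the tetramer with your own coordinates, and use AlphaFold 3 wherever you want a predicted model.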